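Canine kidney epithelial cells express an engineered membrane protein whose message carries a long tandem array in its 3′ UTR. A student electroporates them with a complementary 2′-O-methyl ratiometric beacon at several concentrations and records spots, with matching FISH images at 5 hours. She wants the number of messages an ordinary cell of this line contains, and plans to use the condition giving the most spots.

Picking the highest count could mistake extra RNA for better detection. Write true spots = N × f(c) × d(c), where N is undisturbed abundance, f is the probe-induced fold change, and d is detection efficiency at dose c.

FISH sees N × f, so matched/FISH spots estimates d while f cancels. Measure f separately by RT-qPCR against probe-free electroporation, at readout and 24 hours, checking protein by flow cytometry.

Since d can plateau before f rises, choose the lowest plateau dose with f ≈ 1. Try 0.4-0.8 µM, remembering that susceptibility varies by line.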